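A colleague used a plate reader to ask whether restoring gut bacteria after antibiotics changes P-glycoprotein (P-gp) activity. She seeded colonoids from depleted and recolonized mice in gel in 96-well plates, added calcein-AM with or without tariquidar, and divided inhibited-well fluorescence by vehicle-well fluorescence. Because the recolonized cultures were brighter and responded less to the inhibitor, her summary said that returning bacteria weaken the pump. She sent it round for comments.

Each well's reading comes from a competition among ester hydrolysis (h), pumping (p) and passive escape (d). In a simple model, fluorescence follows h/(h + p + d), and her ratio equals 1 + p/(h + d). Increasing h alone can thus produce both of her observations. That matters because microbial colonization can sharply increase carboxylesterases while also increasing P-gp. The reader, moreover, sums cells and lumens, and apical-in colonoids pump into those lumens. Her data leave even the sign of the change unknown.

She should withdraw the claim and replate each mouse's cultures on inserts. After verifying polarity and barrier integrity, she can use the same reader to follow rhodamine 123, which is already fluorescent, across the layer in each direction. Linear flux in amount per time, divided by area and starting donor concentration, gives permeability. The comparison she needs is how far tariquidar lowers the secretory-to-absorptive permeability ratio in each group.

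Whether recolonization induced esterases here remains untested. Protein-matched lysate hydrolysis rates would check that, although they would not supply a correction factor.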